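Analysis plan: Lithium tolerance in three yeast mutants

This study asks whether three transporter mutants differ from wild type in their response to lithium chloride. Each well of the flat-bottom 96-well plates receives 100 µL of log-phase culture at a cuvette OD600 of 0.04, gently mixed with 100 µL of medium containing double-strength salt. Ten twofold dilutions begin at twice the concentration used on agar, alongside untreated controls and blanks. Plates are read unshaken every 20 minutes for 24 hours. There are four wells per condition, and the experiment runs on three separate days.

Static yeast plates become unreliable when the inoculum is so sparse that settled cells grow as separate microcolonies. Readings then depend on which colonies lie in the light path, and replicates diverge more than founder counts predict. That concern applies chiefly to starting densities around 0.001 or below. Our wells start at 0.02 in 200 µL, above the roughly 0.01 that ordinarily produces a continuous lawn. We will therefore keep the design and analyze OD as a normal measure of growth.

1. We will subtract the medium blank and plot all curves. Routine quality control will include a look at the well bottoms when the run ends, and the reason for any exclusion will be recorded.
2. For each run, we will find the time when untreated wild type leaves exponential growth, expected at 16–20 hours, and extract every well's OD at that time. We prefer this to growth rate, which cannot be estimated in strongly inhibited wells.
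3. Each value will be divided by the mean untreated OD of the same strain, so that a general growth defect is not counted as lithium sensitivity.
4. For each strain and day, we will average replicate wells and fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)). Here y is relative growth, x is log10 concentration and H is the slope. An IC50 outside the tested range will be reported as a bound.
5. We will calculate each mutant's difference from wild type in log IC50 within each day. The mean difference and its 95% confidence interval will be converted to a fold change, with days as the independent replicates.

Conclusions will apply to one day of static growth, which may not reveal slight resistance.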